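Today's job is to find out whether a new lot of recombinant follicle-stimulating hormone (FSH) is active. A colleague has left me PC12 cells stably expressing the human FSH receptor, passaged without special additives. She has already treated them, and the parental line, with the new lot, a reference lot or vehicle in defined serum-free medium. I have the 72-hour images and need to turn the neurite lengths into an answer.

An added receptor in PC12 cells and a three-day readout make me ask whether the cells supply the ligand themselves. With D1 they apparently do. They release dopamine and extend neurites without agonist, even as a stable line, which eats into the measurable response. For that receptor I would grow and plate with haloperidol, wash it away, and assay under reserpine to deplete dopamine.

But this receptor responds to FSH, a pituitary hormone that PC12 cells don't make. Their dopamine won't activate it, so the loop has no way to form. There is no reason to block the receptor during growth, and reserpine would only add an unnecessary drug exposure.

I'll use the images I have. For each well I'll calculate neurite length per cell, then subtract the vehicle mean for the same line. The reference lot will show whether the assay worked, and the parental cells will show whether the effect needs the receptor. If the new lot gives a clear receptor-dependent increase across replicates, I'll report it as active.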